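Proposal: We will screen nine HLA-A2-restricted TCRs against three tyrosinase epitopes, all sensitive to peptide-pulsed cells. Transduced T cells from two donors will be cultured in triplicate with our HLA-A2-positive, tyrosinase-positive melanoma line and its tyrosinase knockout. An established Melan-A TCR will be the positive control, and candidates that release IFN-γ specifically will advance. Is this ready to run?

Review: Every rejection here would rest on one cell line. A cell can make a protein yet display too little of a particular fragment to trigger a given receptor, so silence may describe the target as much as the T cell.

Your peptide tests bypass processing, and the Melan-A control vouches only for its own epitope. If this melanoma displays one tyrosinase epitope poorly, you could discard every TCR against it. That is only a suspicion for your line, but hepatitis B offers a narrow precedent. A TCR against envelope S172 can miss antigen-positive HepG2.2.15 cells yet recognize other envelope-expressing targets. Low antigen and modest avidity may explain it, perhaps with cell background.

Please widen the panel before starting. Add a melanoma line with high tyrosinase and an unrelated HLA-A2-positive line transfected with the full-length gene, each with an antigen-negative counterpart. Titrate TCR-positive effectors from 1:1 to 1:50, measuring target viability as well as IFN-γ. Count a target as informative for an epitope once any TCR against that epitope responds specifically, and reject candidates for nonrecognition only on such a target.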